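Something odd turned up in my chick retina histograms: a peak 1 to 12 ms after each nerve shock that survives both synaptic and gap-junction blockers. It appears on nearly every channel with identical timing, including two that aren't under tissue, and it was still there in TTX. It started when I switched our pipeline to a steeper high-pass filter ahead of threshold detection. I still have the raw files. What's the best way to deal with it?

Go back to the raw files and remove the shock artifact before filtering. Your peak is almost certainly that artifact making the steeper filter ring, with the ripples crossing threshold as false spikes. Nothing neural would survive TTX and appear simultaneously on bare electrodes. To confirm it, run one TTX recording through both filters and overlay the results on the raw trace, aligned to the shock.

On each channel, replace the artifact with a straight line joining the samples on either side, starting just before the pulse and ending about 1 to 2 ms after it, or once the amplifier is out of saturation. Avoid filling the gap with zeros, because the resulting steps will also ring. If a slow tail remains, subtract a fitted exponential or local polynomial before interpolating. Your average TTX trace also makes a good template if the current and electrode position were unchanged. An average from normal saline is riskier, since it would subtract precisely timed antidromic spikes too.

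Then return to a gentler filter, such as a second-order Butterworth at about 300 Hz. Running it forward only prevents any residue from spreading to before the shock. Set thresholds from shock-free stretches, then redo detection and sorting for everything processed since the switch, as the false events may have contaminated your templates.

You're done when the histograms are flat in TTX and on the two bare channels. Real antidromic spikes may well be hiding in that same window, so look at whatever remains. They should have normal waveforms on a limited group of electrodes, appear all or none near threshold, and vanish in TTX. Adding known spike waveforms to the raw TTX traces at various delays will show how soon after a shock you can detect them.

If some interval stays contaminated or was clipped, treat it as missing data in every condition. In future recordings, shorter biphasic pulses at lower current should shrink it.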